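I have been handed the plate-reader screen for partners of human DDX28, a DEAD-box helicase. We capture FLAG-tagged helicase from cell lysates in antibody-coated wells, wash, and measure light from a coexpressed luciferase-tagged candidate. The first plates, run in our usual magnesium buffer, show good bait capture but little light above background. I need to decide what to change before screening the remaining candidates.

A well glows only if the partner survives my washes, and these helicases release their substrates during ATP turnover. I could order the motif II E→Q mutant that traps Vasa complexes, but in another helicase it can weaken partner binding even while clamping RNA.

So I will keep full-length wild type and try stalling it at lysis. Hydrolysis needs magnesium, which I will replace with 1 mM EDTA, adding no ATP. Parallel wells get 5 mM magnesium acetate, alone or with ATP or AMP-PNP, because nucleotide recruits some partners and displaces others. I will bind for an hour at 4°C, wash three times in the matching buffer, and read everything in normal luciferase assay buffer. Then I will divide light by captured bait and compare with an unrelated FLAG protein.

Support for chelation is thin, and candidates that bind through ribosomes will need magnesium, so my own wells must decide. I will screen with and without nucleotide, and use a mutant only if it beats wild type.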